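A membrane biochemist might assume that proteins resisting cold detergent equally are equally well anchored. But even weak anchoring holds in the cold, and a difference may emerge only near 20°C, where the test becomes more demanding.

Likewise, a poorly colonising Borrelia mutant can match its parent in immunodeficient mice, probably because both bacteria approach a maximum load. Lower doses separate them. Each test is so easy that a fraction of normal performance earns full marks.

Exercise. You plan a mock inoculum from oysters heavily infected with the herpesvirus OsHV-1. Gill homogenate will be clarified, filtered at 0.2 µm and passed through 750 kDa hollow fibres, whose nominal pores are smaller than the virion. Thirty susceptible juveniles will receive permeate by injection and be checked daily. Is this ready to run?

Solution. The plan sends a depleted material into a very permissive test, where a small remainder can act like the whole. Injection into susceptible oysters is as undemanding for the virus as cold detergent is for anchoring, or a defenceless mouse for Borrelia. The mock group could die, falsely suggesting a nonviral cause.

The membrane therefore needs validating. Ratings are nominal, and 750 kDa can let through roughly one virus particle in twenty. This can kill about as effectively as the original inoculum, probably by still saturating mortality. Begin with 500 kDa, whose permeate appears harmless on limited evidence. Multiply its qPCR concentration by injection volume to find the remaining dose, then test survival beside feed and seawater. Lower the cutoff if infectivity persists.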